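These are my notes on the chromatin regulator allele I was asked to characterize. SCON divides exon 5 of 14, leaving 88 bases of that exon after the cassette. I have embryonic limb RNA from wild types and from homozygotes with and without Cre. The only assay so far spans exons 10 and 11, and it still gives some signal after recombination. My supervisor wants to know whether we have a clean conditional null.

That assay cannot tell me whether the message is intact. The cassette's donor survives Cre and could splice directly to exon 6, removing those 88 bases. At an affected locus, some transcripts lose the segment before Cre and essentially all do afterwards. Findings differ between alleles, and nobody knows how common this is, so I have to look.

My priority is qPCR across the junction of the 88-base segment and exon 6. I will calculate 100 × 2^(−ΔΔCt) against wild type for both assays. A lower value at this junction without Cre would suggest partial impairment, so phenotyping would need wild-type and Cre-negative controls.

Next I will amplify from exon 4 to exons 6, 7 and 8, sequencing even faint bands. Skipping subtracts 88 bases, whereas retention adds 189 before Cre or 55 afterwards.

The site looks well chosen, since 88 is not divisible by three, but I will translate the skipped sequence to confirm an early stop. If the segment is absent after Cre, the leftover signal is compatible with a null. I still want a blot.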